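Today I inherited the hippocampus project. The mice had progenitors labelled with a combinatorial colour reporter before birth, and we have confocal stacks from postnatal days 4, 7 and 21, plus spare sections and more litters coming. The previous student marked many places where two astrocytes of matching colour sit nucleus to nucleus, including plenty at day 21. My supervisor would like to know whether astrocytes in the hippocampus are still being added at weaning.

The number of sisters found side by side depends on two rates, the rate of division and the rate at which daughters drift apart. In cortex both drop together, and about one labelled astrocyte in five is still in a doublet at three weeks, when hardly any are dividing. The marked pairs could therefore be old. I do not know that hippocampus behaves the same way, and even cortical stalling is an inference from fixed material, so I need to test it here.

The decisive job is to measure division directly. I will stain the spare sections for Ki67 and find the positive percentage of labelled astrocytes in each mouse, noting whether the paired cells are positive. A negative pair is not cycling, although that will not tell me when it was born. EdU given before a day 21 collection will provide a second reading.

Next I need defensible sisters. I will start with colour combinations rarer than 2% and cells within 600 µm, then adjust that distance to the spread of our rarest colours.

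I will measure our mean nuclear diameter, probably near 6 µm, and count sisters closer than that in three dimensions as doublets. Each animal gets a value of 100 × cells in doublets / labelled astrocytes scored. If division persists at day 21, I will add a later age.

For movement, I will give new pups EdU either 24 or 48 hours before fixation on days 4 and 7. The change in spacing between EdU-positive sisters across delays shows dispersal, and the difference between ages shows whether it slows.

Finally, I will compare the hippocampal layers occupied by doublets and by EdU-positive pairs. They should agree if doublets are new.

My supervisor's answer will come from Ki67 and EdU. The doublet counts will go in a separate panel about cell placement.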